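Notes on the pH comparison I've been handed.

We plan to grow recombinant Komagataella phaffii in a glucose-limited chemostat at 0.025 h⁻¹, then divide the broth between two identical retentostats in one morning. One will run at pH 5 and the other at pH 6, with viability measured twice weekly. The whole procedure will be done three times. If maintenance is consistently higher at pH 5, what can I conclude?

A long preparatory culture comes before the measurement, and cells can carry the effects of such a period forward. In this yeast, eighteen chemostat days instead of twelve can nearly double later maintenance, for unknown reasons. Could that masquerade as a pH effect?

It would need the two arms to have different pasts. Mine come out of one vessel on one morning, so within each pair there is no difference in chemostat age to carry forward.

I'll run it as written. I'll fit maintenance for each vessel from biomass accumulation, accounting for death and product formation, and compare within pairs. A consistent difference will mean that pH 5 raises maintenance in these cultures.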